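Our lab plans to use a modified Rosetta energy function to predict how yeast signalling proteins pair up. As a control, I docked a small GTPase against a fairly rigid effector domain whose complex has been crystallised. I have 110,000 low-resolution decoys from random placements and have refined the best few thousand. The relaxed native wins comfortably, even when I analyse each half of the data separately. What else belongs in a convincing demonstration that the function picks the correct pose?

Replace the random-start search with low-resolution, rigid-body replica exchange before refining. Short searches explore only near where they land, so a faulty function can win because its deepest false funnel was never visited. Both halves can share that omission.

1. Pilot three temperatures, from mostly bound to mostly unbound, aiming for about 25% swap acceptance.
2. Penalise centre separation harmonically beyond R1 + R2 + 8 Å, each R being a partner's largest centre-to-surface distance.
3. Run four independent simulations of five million unbiased steps, attempting swaps and saving every 1,000. Cap the contact reward at −10 in two.
4. Drop the hottest level and interchain scores above +10. Refine everything remaining, since coarse rankings are unreliable.
5. Superimpose the same monomers on the crystal complex, refine identically 1,000 times, and plot interface energy against interface RMSD for both sets.

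A clearly deeper wrong basin means failure. Passing requires repeated binding and unbinding, agreement between simulations, and a clearly lowest native. Otherwise, report it as inconclusive. Even passes are provisional, because coarse scoring can steer away from all-atom minima.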